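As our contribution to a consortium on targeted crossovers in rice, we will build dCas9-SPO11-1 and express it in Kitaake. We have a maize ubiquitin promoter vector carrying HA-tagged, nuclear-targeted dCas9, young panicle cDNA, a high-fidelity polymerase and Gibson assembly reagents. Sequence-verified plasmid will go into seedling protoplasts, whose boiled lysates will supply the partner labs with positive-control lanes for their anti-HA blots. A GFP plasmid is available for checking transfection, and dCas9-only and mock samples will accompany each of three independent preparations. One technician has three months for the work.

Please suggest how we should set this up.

The deliverable here is a lysate with a recognizable HA band, which makes this a modest job. Seedling protoplasts do not undergo meiosis, and SPO11-1 is unlikely to find its full set of partners there, but a blot standard needs neither activity nor a guide RNA. Poor folding would also matter little once the cells are boiled in SDS.

My main question was whether something other than the intact fusion could supply a convincing band. A cross-reacting rice protein would appear in the mock lane too. Carried-over parent vector would give HA-tagged dCas9, but sequencing a single clone excludes that. Cleavage at the linker remains a small risk, although the product would run near the dCas9-only control at roughly 165 kDa, while the fusion should run near 210 kDa. A low-percentage gel separates those comfortably.

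Panicle cDNA may yield alternatively spliced SPO11-1, so some clones could carry premature stops, which the planned sequencing will also catch. I am less sure about yield, since large fusions can express weakly. Even a blank lane would be interpretable, because GFP reports on transfection and dCas9 alone reports on the antibody and the transfer of large proteins.

I would go ahead as proposed. Amplify the SPO11-1 coding sequence and assemble it in frame after dCas9 with a flexible linker, removing the intervening stop and retaining the tag and localization signals. Allow about a month for cloning and sequencing. In the second month, transfect the three protoplast preparations with their controls, harvest after about 16 to 20 hours, boil in sample buffer and blot a portion of each. That leaves the third month for any repeats and for shipping frozen aliquots of the lysates that show the full-length band.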